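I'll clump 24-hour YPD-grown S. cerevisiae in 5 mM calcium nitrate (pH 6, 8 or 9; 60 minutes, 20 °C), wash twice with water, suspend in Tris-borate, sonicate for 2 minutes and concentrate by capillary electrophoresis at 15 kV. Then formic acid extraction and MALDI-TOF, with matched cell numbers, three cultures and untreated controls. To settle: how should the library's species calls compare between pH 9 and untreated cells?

Let's start with what the library matches. After formic acid extraction, we mostly see abundant intracellular proteins, many of them ribosomal, at roughly 2 to 20 kDa. Calcium clumping acts mainly at the wall, where raising the pH can favour calcium binding to negatively charged groups. So we can change how the cells stick and migrate considerably without changing the masses of those proteins.

Could the pretreatment still alter the fingerprint enough to lose the match? We would need many of the main peaks to vanish or shift. An hour at pH 9 and 20 °C is a mild stress for these cells, which regulate their internal pH and have no nutrients for rebuilding their proteome. Some relative intensities may move, but wholesale replacement of the peaks is unlikely.

Next we can follow the salts, since calcium or Tris-borate could suppress ionisation or form adducts. We start with only 5 mM calcium, and if each wash leaves roughly 5% of the liquid, dissolved calcium falls to around 10 μM. Wall-bound calcium and any carbonate formed at pH 9 will persist better, and some buffer may carry over, but these would more likely weaken the spectrum slightly than erase its pattern.

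Finally, could sonication or electrophoresis empty the cells? Yeast walls are tough, and a two-minute dispersing sonication should leave most intact. Across a capillary tens of centimetres long, 15 kV gives a few hundred volts per centimetre, or roughly 0.1 V across a cell membrane, below what usually causes electroporation. With cell numbers matched, we should extract comparable amounts of protein.

So we expect the same species call, S. cerevisiae, from pH 9 and untreated cells, and from pH 6 and 8 too. Peak intensities and match scores may differ modestly, perhaps with slightly lower scores at pH 9, but the identification should hold.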